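Why might a capable cell look incapable? The skin yeast Malassezia furfur makes brown pigment from tryptophan. Some strains stay pale on plain Tween 80 agar but darken on other media, possibly because the plain agar has no added sulfur. A ranking of strains can thus reflect the recipe.

The general point is that providing one obvious ingredient does not ensure that cells have all they need to perform. Try applying it to this plan.

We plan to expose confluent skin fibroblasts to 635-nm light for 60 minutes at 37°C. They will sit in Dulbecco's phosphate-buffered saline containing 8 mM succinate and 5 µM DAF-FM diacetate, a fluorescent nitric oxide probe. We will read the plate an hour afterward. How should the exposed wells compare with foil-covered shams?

| Part | Yeast | Fibroblasts |
|---|---|---|
| Simplified surroundings | Plain agar | Saline |
| Ingredient assumed sufficient | Tryptophan | Succinate |
| Output at risk | Pigment | Nitric oxide signal |
| Tempting conclusion | Poor producer | Light cannot raise nitric oxide |

The match suggests a weak response, but it cannot predict a reversal. That is a particular fact about a retinal pigment epithelial line, where red light raises the signal about 15% with pyruvate, leaves it unchanged without substrate, and lowers it about 20% with succinate. The mechanism is unsettled, and for fibroblasts a flat or falling signal is only a suspicion.

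Because the fuel can set both the existence and the direction of the effect, adding just any fuel will not do. Make 8 mM sodium pyruvate your default. Pilot it alongside succinate and no substrate, each with same-plate shams, and base your prediction on the buffer you will actually use.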